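See a yeast deletion strain from a library survive a night of drug stress, and you might decide that the missing gene hardly matters for survival. But a fresh knockout can die under that treatment. Repeated growth has probably enriched the library stock for compensating mutations.

Now consider cloning a set of bacterial genes that defend against phages. In some hosts, the plasmids you recover are broken, possibly because intact copies harm their carriers. You could blame your design for the lost protection.

Both times, growth seems to have filtered out the burdened cells before anyone examined them.

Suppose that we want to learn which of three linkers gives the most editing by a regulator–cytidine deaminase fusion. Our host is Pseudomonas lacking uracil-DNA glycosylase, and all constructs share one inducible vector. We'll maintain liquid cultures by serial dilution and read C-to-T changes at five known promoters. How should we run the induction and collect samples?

Notice that we, too, will be measuring after the cells have competed. Mutations in genes and promoters are our burden, corresponding to the deletion or the intact defence genes. Lightly edited cells are our likely winners. The best linker could impose the greatest cost and, sampled late, look mediocre. Changing hosts, which can rescue the cloning, is no obvious cure when our method requires mutating the host.

What we can control is time. Editing in this system can peak at about 24 hours and then sink across targets, despite continued induction, probably because edited cells fall behind. So measure the optimum for each linker. Induce at an OD600 near 1.0, dilute fivefold into fresh inducer every 12 hours, and Sanger-sequence at 12, 24, 36 and 48 hours. Compare the constructs at their own peaks, using replicate cultures.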